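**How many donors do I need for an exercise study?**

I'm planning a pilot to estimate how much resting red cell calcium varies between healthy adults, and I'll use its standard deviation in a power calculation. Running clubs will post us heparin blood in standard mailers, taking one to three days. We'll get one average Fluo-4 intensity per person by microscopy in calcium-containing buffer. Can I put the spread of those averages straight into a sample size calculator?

Using that spread is standard, but yours could include variation from mailing time. Resting Fluo-4 fluorescence increases within three days in unchilled heparin or EDTA blood, although calcium's share versus the dye's remains unresolved.

Have the clubs use citrate-phosphate-dextrose-adenine (CPDA) at 4°C, and measure inside 72 hours. Because labs' findings disagree, first compare stored and newly drawn blood from the same runners in one session. If hemolysis stays near fresh levels and the discrepancies are small beside your target effect, calculate sample size from that handling. Otherwise, collect on site.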